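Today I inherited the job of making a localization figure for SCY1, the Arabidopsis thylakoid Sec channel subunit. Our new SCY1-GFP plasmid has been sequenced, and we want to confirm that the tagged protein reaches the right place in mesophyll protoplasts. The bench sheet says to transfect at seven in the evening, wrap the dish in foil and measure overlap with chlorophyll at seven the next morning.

That foil worries me. In darkness SCY1 enters the chloroplast but can stay in the stroma, so I might reject a perfectly good construct. I will use plants on a reversed 12-hour day and incubate half the transfected cells under their growth lights, wrapping only the other half. Both halves get 12 hours in W5 at 22 °C. I expect chlorophyll correlations around 0.7 in light and near zero under foil. Provided a soluble stromal marker stays off chlorophyll in light, the lit cells will show the destination for my figure.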